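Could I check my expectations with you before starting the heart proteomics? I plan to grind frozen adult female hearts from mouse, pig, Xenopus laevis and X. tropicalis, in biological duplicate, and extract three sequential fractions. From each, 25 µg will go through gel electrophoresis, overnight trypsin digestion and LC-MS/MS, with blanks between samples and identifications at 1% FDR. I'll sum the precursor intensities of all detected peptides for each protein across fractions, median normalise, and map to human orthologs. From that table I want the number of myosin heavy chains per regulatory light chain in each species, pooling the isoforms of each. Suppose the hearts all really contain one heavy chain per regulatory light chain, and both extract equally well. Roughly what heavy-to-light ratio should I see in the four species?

You should see very roughly 10:1 in all four species, even though the true ratio is 1:1.

Summed intensity tracks protein mass more closely than molecule number, because a longer protein yields more peptides. The heavy chain is about 220 kDa and the regulatory light chain about 19 kDa, so each heavy chain contributes roughly twelve times the signal. Those sizes are conserved, and median normalisation scales both proteins equally, so the bias stays. To estimate molecule numbers, I'd divide each sum by its number of theoretically observable tryptic peptides (iBAQ). That should bring you near 1:1, perhaps within twofold, since peptides ionise unequally. A precise stoichiometry would need labelled peptide standards.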